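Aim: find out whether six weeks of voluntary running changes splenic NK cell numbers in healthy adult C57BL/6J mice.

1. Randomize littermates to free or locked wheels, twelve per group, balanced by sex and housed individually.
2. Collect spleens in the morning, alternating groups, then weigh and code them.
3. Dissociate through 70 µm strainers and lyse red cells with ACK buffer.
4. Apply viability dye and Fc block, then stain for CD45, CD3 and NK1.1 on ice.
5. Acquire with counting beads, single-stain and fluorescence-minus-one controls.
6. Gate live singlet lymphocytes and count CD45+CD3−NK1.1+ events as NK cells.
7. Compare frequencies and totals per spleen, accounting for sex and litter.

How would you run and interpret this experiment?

The final count depends on how many NK cells get from the spleen into the gate, so I start with possible losses. Some cells will stay on the strainer, but splenic NK cells lie mostly in the red pulp and release readily without enzymes. Brief ACK treatment largely spares them. Beads cannot correct for cells lost in earlier washes, yet I see no reason for those losses to differ between coded samples processed alike.

Could the gate miss NK cells or admit something else? C57BL/6J mice express the NK1.1 antigen, CD3 excludes NKT cells, and Fc block limits nonspecific staining. Some ILC1s share this phenotype, which would matter considerably in liver, but they are a small minority in healthy spleen. I doubt extra markers would change the answer.

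NK cells also move between spleen, blood and other tissues during exertion, and mice run at night. However, that rapid redistribution generally fades over hours, morning collection falls in the resting phase, and alternating groups balances the timing. Any remaining daily shift is part of living with a wheel, which is the condition being tested. Locking the wheels beforehand would introduce withdrawal from running. Individual housing and the presence of a wheel are already matched.

Finally, running could alter spleen size or other lymphocyte populations, moving the NK percentage without changing NK numbers. The spleen weights and bead-based totals should expose that.

I would go ahead as planned, and I am fairly confident that the remaining risks are small. I would read total NK cells per spleen as the main result, with frequency as context. A frequency shift with stable totals would point toward changes in other cells, while a shift in totals would suggest that running alters the splenic NK pool, without establishing a change in killing capacity or whole-body numbers.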